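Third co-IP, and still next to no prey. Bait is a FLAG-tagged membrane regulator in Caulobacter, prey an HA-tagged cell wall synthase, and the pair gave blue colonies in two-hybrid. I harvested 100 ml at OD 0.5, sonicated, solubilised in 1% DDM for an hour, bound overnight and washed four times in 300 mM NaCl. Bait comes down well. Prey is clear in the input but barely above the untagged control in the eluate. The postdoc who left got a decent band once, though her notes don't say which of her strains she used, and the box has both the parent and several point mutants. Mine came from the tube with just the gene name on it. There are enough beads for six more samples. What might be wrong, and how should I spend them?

My best bet is that the complex falls apart during the prep. Two-hybrid detects weak contacts in an intact membrane, whereas yours must survive detergent, a night of dilution and four salty washes. The other serious possibility is the strain: the postdoc may have used a mutant that binds more tightly, or your tube may not hold what you assume. Before using any beads, sequence both tagged genes from your stock, check what the mutants are, and send her a message. Her blot's date may also match a strain log.

Then prepare pelleted membranes, solubilise in 0.5% DDM with 100 to 150 mM NaCl and 10% glycerol, and clear by ultracentrifugation. Bind for one to two hours at 4 °C and wash three times quickly in the same buffer with 0.02% DDM. Take your input after clearing, to be sure the prey is really soluble.

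I'd spend four samples first: verified parent and untagged bait control under those gentle conditions, and the same two after crosslinking. For that, wash cells into phosphate or HEPES buffer, treat with 1 mM DSP for 30 minutes, and quench with 50 mM Tris. Elute with FLAG peptide and add DTT to cleave the crosslinks. Warm samples at 37 °C instead of boiling, since membrane synthases often aggregate, and save the unbound fractions.

If either condition shows clear enrichment, use the last two to repeat it with its control. A signal only after crosslinking supports a fragile association, though not necessarily direct contact. If both fail, spend those two on the most plausible mutant and its untagged control, particularly if the mutation might lock the synthase in one activity state. Should no mutant stand out, try 1% digitonin or LMNG instead.

If that is also blank, move to two-hybrid with interface mutants or site-specific photocrosslinking, because some real membrane interactions never survive extraction.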